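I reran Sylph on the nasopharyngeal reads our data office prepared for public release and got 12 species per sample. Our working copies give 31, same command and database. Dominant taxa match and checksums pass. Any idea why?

My best bet is that the office ran a stricter human read filter. In host-rich samples, Bowtie2 --very-sensitive-local with mates unpaired can cut Sylph richness this much, even on already cleaned reads, while dominant taxa barely move. It accepts short matches, so it may remove bacterial reads and push scarce species below detection, or clear residual human reads that supported false calls. Either count could therefore be wrong. Checksums only show that the prepared files transferred intact.

Ask the office for their exact commands. Look first at the host alignment settings, then for a rule keeping only reads classified as microbial, downsampling, hard trimming, masking or deduplication.

To tell these apart, run seqkit stats on both versions of one sample and compare read counts, lengths and N content. Then filter your working copy against T2T-CHM13 two ways, with Hostile's defaults and with the sensitive settings above, dropping both mates when either maps, and rerun Sylph. If you get about 31 and 12, stringency explains it. For missing species that matter, align the discarded reads to human and to those species. Real organisms give full-length hits scattered across the genome, while artefacts match human better or pile up in a few places.

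If downsampling or trimming is responsible, ask for regenerated files. If it's the sensitive filter, keep it for the release, since default filtering can leave revealing human reads. Deposit both species tables alongside the reads, explain the difference and check that your conclusions hold under each. Keep the working copies under controlled access, and compare only identically filtered samples.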